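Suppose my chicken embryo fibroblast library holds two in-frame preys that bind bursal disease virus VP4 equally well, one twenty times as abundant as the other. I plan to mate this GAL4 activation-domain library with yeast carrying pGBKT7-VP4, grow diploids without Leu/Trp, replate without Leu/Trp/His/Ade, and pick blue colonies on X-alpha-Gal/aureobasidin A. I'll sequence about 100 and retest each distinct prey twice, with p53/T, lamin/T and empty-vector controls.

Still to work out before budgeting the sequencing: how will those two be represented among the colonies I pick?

Each diploid normally carries one prey, and selection asks only whether its reporters are active enough for growth. Equally good binders should pass at similar rates, so their starting ratio carries through. Growth without Leu/Trp amplifies both alike unless one prey burdens the yeast, and nothing given suggests that.

Autoactivation by VP4 could fill the plates with unrelated preys. However, VP4 is a viral protease with no particular reason to act as a strong activation domain, and it would have to drive histidine and adenine independence, aureobasidin resistance and blue colour together. Slight HIS3 leakiness would not suffice. Activation that strong is unlikely and would be obvious with VP4 plus empty prey vector, a control best read before sequencing.

The tighter limit is sampling. As a rough illustration, a rare prey at one in a million would enter about ten of ten million diploids, against 200 for the common prey, but could easily be absent from only one million. Later amplification cannot restore it. Other positives also use up picks: if this pair supplies all 100, the chance of missing the rare prey is below 1%, but it rises to about 9% if they supply 50 and 38% if they supply 20.

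The two should appear at about 20:1, or roughly 95 and 5 colonies if they are the only positives, with the rare one plausibly numbering 1–9. Sequencing 100 is reasonable, provided the budget allows for mostly repeats of the abundant prey and single hits are still retested.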